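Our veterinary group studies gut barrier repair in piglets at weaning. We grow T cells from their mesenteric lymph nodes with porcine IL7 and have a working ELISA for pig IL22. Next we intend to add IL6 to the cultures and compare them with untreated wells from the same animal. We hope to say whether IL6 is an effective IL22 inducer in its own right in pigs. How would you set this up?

Wash away the IL7, then test 0, 1, 10 and 50 ng/ml IL6 both with and without it added back. IL7 can strengthen IL6's effect while looking inactive alone, so your untreated wells cannot correct for it. That evidence comes from one mouse line, and pigs need their own test.

Subtract each arm's zero-dose IL22 from its treated values. Base your claim on the IL7-free increases; reproducibly larger increases with IL7 suggest synergy. Express secretion per living cell too, and include a known inducer in both arms, because poor survival after withdrawal can imitate synergy.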